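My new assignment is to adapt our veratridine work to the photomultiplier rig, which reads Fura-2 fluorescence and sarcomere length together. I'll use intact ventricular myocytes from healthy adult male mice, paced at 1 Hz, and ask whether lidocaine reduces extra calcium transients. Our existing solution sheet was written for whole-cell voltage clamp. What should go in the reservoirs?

Most people would reach for the sheet's micromolar dose. But intact mouse myocytes paced this way develop unpaced transients within minutes in only 20 nmol/L veratridine, and higher doses appear to overload them with calcium irreversibly. That could leave lidocaine nothing to rescue.

To check the sheet's dose, I'll run it beside 20 nmol/L and vehicle in a few separate cells from shared isolations, for the whole protocol, counting extra transients and hypercontracted cells. I want surviving cells with persistent events above vehicle. The first veratridine reservoir gets 20 nmol/L.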